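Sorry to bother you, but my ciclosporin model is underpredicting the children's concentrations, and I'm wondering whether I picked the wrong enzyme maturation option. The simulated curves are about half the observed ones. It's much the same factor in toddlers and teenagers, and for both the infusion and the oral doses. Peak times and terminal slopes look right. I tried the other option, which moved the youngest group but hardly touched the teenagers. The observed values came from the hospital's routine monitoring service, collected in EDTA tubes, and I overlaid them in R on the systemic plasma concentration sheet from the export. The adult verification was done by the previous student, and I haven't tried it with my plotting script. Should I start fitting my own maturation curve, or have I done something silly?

You are probably comparing whole blood observations with plasma predictions, which is easily done. Ciclosporin is routinely monitored in EDTA whole blood and partitions into red cells, giving blood concentrations roughly twice those in plasma. That fits a constant gap across ages and routes, so hold off fitting a maturation curve.

Confirm the matrix with the laboratory, restore your original maturation option and overlay the systemic blood output. Multiplying plasma by the model's blood to plasma ratio is a quick check, although the true ratio varies with haematocrit and concentration.

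Run the adult verification through your script too, as the same gap there would implicate the sheet or unit conversion. If a smaller bias remains, check the children's haematocrits and whether the laboratory used an immunoassay, since metabolites can inflate those readings.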